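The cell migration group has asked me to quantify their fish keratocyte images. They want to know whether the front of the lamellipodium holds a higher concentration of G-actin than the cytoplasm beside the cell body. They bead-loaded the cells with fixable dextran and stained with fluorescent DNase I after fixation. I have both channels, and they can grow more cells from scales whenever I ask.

What else is bright in these pictures? DNA binds the probe, so I must exclude nuclei. Pointed ends and mitochondria bind it as well, and they could inflate opposite sides of my comparison. Dextran only handles volume. Blocking with G-actin would suppress monomer and pointed-end staining together, so I need a washout.

I'll request paired coverslips from several cultures, aiming for a dozen cells per group each time. One gets fixed first. The other goes, still living, into 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and phalloidin and taxol at 10 µM each, with osmolarity suited to fish cells. After 3–5 minutes, I'll wash once and fix. Both get 5 µg/mL DNase I and identical imaging.

My key number for each zone is its mean DNase I intensity after extraction divided by its mean without extraction. I'll send that with the front-to-rear comparison of DNase I/dextran. In growth cones, the organelle-rich zone seems to retain more, hiding some peripheral enrichment. I can't assume keratocytes agree, and higher retention in front could create a false gradient.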